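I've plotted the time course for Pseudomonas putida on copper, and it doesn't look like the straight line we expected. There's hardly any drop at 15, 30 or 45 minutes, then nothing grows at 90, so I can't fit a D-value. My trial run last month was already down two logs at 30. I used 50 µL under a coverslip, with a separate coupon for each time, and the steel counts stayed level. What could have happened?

My best guess is that the film dried out between 45 and 90 minutes, abruptly finishing off cells that had been dying unusually slowly while wet. Drying greatly speeds killing on copper, and level steel counts don't exclude it. However, a shoulder followed by a steep fall is also common on copper that stays wet, and your sampling gap could hide the whole decline.

Either way, the slow start compared with last month needs its own explanation. I'd first suspect more broth carryover or an older or possibly denser inoculum, since medium and cells bind copper and stationary-phase cells are tougher. Next would be a change in the coupon surface through storage or cleaning, then a cooler bench. Compare the two runs' notes and starting counts, including whether the trial used a smaller or uncovered drop. Also, 50 µL is plenty for a small coverslip, which can float on a deep layer that slows killing.

Check too whether you switched from plate-grown to broth-grown cells, which for E. coli on wet copper can slow killing much more than extra density does. That varies between labs and may not hold for P. putida, so if you switched, run both side by side.

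For the repeat, fix the growth method and culture age, wash the cells twice, match the trial's density, and clean all coupons the same way that day. Hold them in a closed humid box at a recorded temperature, and sample in duplicate at 0, 15, 30, 45, 55, 65, 75 and 90 minutes. Run a few alongside under your previous conditions, noting or weighing how much liquid remains. If only those crash, drying is responsible. If both sets do, the shoulder is real, and if early killing returns, preparation was the likely difference. Recover into neutraliser and plate the undiluted wash as well, so that you catch low counts.

Don't force a D-value from this run. Plot the 90-minute result as below the detection limit. If the shoulder persists, fit a shoulder-plus-log-linear or Weibull model, which the free Excel add-in GInaFiT can do, and report the time to a three-log reduction.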